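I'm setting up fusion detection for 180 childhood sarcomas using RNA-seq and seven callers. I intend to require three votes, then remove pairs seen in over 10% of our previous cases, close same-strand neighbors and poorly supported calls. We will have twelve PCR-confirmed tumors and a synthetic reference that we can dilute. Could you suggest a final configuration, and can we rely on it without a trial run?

You can adopt one addition immediately: exempt known pathogenic pairs from every filter when at least two callers agree. A real fusion can look frequent among previous calls and be deleted even with three votes. The exemption protects listed pairs whatever inflated their counts. Three votes out of seven is also a sound starting point for a pediatric cohort.

Your frequency table does need testing. The evidence for this loss is one pair in a synthetic control, which cannot tell you how your table behaves. Read thresholds also sometimes remove patient drivers, unlisted drivers get no protection, and very dilute fusions can still be missed.

Check that your commonest real driver falls below 10%. Then analyze the twelve tumors and the reference dilutions without filters, with filters, and with filters plus the exemption. Identify the cause of each loss from its frequency, gene spacing and read support, and list any positive lost to frequency.

Review single-caller hits on listed pairs separately, and independently confirm all rescued calls. Build in the exemption now, and start reporting after the trial run.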